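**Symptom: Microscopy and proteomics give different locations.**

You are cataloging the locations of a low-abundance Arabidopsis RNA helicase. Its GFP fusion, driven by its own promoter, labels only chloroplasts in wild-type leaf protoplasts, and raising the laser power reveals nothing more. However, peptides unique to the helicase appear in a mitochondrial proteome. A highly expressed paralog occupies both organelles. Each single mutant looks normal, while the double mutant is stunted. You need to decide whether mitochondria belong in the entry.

Such data can arise when a scarce protein goes to two compartments but is undetectable in one while an abundant, redundant paralog is present. More sensitive imaging may not reveal that pool, so a negative result in wild type does not justify dismissing the peptides as contamination. The most useful change is to image the same construct in cells lacking the paralog.

1. Obtain a verified knockout of the paralog. Use the healthy single mutant, because stunting makes the double mutant hard to interpret.
2. Transfect the native-promoter fusion into knockout and wild-type protoplasts in parallel. This is the key comparison, since the promoter stays the same.
3. Transfect more wild-type cells with a UBIQUITIN10-driven version to test whether abundance limits detection.
4. Include the tagged paralog as a mitochondrial positive control. Stain with a mitochondrial dye, and set background thresholds from dye-only cells of each genotype.
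5. Image after about 24 hours with matched settings. Expose for mitochondria even if chloroplasts saturate, and judge overlap in single optical sections, because projections can create false overlap.
6. Record the fraction of positive cells in each independent preparation.

Mitochondrial signal in both the knockout and the strong-promoter sample supports mitochondrial targeting. Signal only with the strong promoter is weaker evidence because it could be mistargeting. Enter each location with the conditions that revealed it, since the mutant cannot tell you how much resides there in wild type.

Measure the helicase transcript in the knockout to check for compensatory induction. Wild-type organelle proteomics or compartment-specific complementation can provide independent support. Do not use stable native-promoter lines to exclude a location, as they may be too dim.

Evidence for this effect is qualitative and narrow, so strengthen a positive finding by restoring the paralog or testing a second allele. The mechanism is unknown, so do not claim competition for import.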